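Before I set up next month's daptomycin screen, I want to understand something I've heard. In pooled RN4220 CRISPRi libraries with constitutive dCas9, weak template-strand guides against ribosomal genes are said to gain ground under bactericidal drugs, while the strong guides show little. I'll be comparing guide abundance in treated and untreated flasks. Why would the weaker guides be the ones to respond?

A quick "no effect" from the strong guides would mistake absence for indifference: many disappear from both flasks. Template-strand guides persist because they repress only mildly. Their advantage might come from slower metabolism or persister formation. Fewer doublings under drug could also inflate it, although it appears even at similar pool densities, and mild rplB knockdown really does protect against daptomycin.

Wherever coding-strand guides fall below 10 reads in both flasks, I'll score template-strand guides separately against intergenic ones. Then I'll test gains by colony counts, with and without drug, beside a non-targeting control.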